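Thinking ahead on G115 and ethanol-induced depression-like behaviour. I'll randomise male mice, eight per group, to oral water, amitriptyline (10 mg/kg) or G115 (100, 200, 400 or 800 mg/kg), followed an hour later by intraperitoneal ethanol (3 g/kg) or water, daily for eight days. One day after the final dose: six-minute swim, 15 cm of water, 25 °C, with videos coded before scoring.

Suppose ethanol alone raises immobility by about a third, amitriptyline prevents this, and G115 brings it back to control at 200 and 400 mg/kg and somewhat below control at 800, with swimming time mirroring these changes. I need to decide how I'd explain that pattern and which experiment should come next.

Your ethanol mice will differ from controls in having been repeatedly sedated and withdrawn, so lingering sluggishness, or stimulation by ginseng, could mimic changes in coping. Mirrored swimming doesn't settle this, because swimming and immobility largely divide the same time. However, ethanol should clear in roughly six hours, and acute drug effects should mostly have faded by testing. A motor explanation needs enough impairment to raise floating by a third, yet be prevented by amitriptyline, which is sedating. That makes it unlikely to dominate, although ginseng stimulation could contribute at 800 mg/kg.

Equal ethanol doses also needn't give equal exposure if G115 speeds clearance. But injection bypasses any effect on gut absorption, and modestly faster elimination would barely lower the peak. Even eliminating ethanol entirely wouldn't push immobility below control.

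I'd read the pattern as antidepressant-like activity that offsets ethanol's effect. The 800 mg/kg result, if reliably below control, suggests an action independent of ethanol. Next, cross water, 400 and 800 mg/kg G115 with ethanol or vehicle, adding sucrose preference and an open field before the swim, with blood ethanol in satellite mice. Similar immobility reductions with and without ethanol would indicate a general antidepressant-like effect, while a larger reduction with ethanol would support specific protection.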